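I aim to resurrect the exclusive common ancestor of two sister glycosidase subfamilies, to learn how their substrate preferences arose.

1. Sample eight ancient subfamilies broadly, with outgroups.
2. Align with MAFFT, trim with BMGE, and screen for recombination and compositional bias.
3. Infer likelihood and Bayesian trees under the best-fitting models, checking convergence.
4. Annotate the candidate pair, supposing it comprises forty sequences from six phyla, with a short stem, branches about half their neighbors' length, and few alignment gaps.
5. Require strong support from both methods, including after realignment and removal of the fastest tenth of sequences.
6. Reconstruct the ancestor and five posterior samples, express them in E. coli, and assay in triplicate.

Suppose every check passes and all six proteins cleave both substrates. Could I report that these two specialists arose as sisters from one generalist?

Two claims are bundled here: that the reconstructed protein is a generalist, and that it belongs at a node exclusive to these subfamilies. Working from sequences toward the assay, I first wonder what trimming discards. Specificity loops could be lost, but few gaps make that less worrying, assuming the expressed proteins are full length. Recombination and composition have been screened, and five posterior samples reasonably address residue uncertainty. All six proteins, however, depend on the same tree.

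The branch lengths give me pause. Both subfamilies have changed about half as much as their neighbors, and only a short stem unites them. Over ancient distances, faster lineages can be drawn toward one another or the outgroups by convergent substitutions. The slow lineages are then left together, resembling each other because they retain ancestral residues, even if they are not sisters.

Would the checks expose that? Likelihood and Bayesian methods can share the same model error and both support it strongly. Realignment leaves the rate contrast intact. Removing the fastest tenth of sequences prunes extreme tips, but the contrast here involves whole subfamilies, whose long stems would mostly remain.

If the pairing is false, their real common ancestor lies deeper and also gave rise to other subfamilies. The reconstruction could approximate that older enzyme, or blend features of two separate specialists. Either might cleave both substrates, so the assays cannot confirm the relationship.

I would not yet report sisters arising from one generalist. I would add one topology test: simulate alignments on plausible trees that separate the pair, retaining the unequal rates and realistic site-specific preferences, and see whether your pipeline wrongly reunites them. If it rarely does, I would report your interpretation as well supported. If it often does, I would report dual activity with the ancestry unresolved. I am fairly sure this risk remains open, although the pairing may well be real.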